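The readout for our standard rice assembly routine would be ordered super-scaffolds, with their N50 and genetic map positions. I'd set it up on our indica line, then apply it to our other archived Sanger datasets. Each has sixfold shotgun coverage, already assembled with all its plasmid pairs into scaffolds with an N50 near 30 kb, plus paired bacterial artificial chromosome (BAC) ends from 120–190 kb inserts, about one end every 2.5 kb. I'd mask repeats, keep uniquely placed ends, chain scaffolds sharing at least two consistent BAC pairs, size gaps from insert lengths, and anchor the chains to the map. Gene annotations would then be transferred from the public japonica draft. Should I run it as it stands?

The routine needs enough links, trustworthy links, and links that determine scaffold order. One end every 2.5 kb implies roughly thirtyfold physical coverage and twelve ends on a 30 kb scaffold. Even if masking removes half the pairs, many larger scaffolds should remain connected. Unique placement and two consistent pairs should also exclude most repeat and chimera artefacts.

Order is less secure, because chaining assumes that linked scaffolds are neighbours. These inserts are four to six times the scaffold N50, so a pair will usually jump over several scaffolds. In a run labelled A to L, A might link to F and then K, while B links to G and then L. Every link is correct, yet the result is two chains covering the same region, each belonging in the other's gaps.

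Insert lengths could help interleave them, but a 120–190 kb range leaves about 14 kb of uncertainty on a two-pair distance, and about 20 kb when two such distances are compared. That may order large, well-linked scaffolds, but half the sequence lies in pieces under about 30 kb, which also have the fewest links. The plasmid pairs have already been used, and a rice genetic map, at roughly 250 kb per centimorgan, is too coarse to help.

The readout could conceal this failure. Overlapping chains would anchor to plausible positions, while their gaps would count the same territory repeatedly and inflate N50. The other datasets share the same mismatch of scales.

I would therefore not run it as it stands. On the indica line, bring the japonica draft in before chaining, using unique alignments to propose local neighbours and the BAC pairs jointly to check and connect those larger blocks. Mark reference-only joins as inferred, leaving conflicts unordered, and check that chains no longer overlap before extending the routine to other datasets with a suitably close reference.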